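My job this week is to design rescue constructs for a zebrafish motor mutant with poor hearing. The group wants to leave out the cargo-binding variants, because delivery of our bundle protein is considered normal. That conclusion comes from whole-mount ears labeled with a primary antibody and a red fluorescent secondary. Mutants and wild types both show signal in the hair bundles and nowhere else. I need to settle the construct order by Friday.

First I need to make the cell-body pool visible in wild type, using biotinylated secondary, then avidin-biotin-peroxidase complex, then fluorescent tyramide. Dropping the cargo variants assumes that we have examined protein in transit, and we have never detected it. A poor motor may still deliver enough to light up a bundle, while a conjugated secondary leaves normal and depleted cytoplasm equally black.

I will start with secondary at 1:250 overnight at 4°C, premixed complex for 25 minutes, and tyramide at 1:50 for 20 minutes, washing between reagents. Once wild-type cytoplasm stands clear of background and the reaction is still short of its plateau, both genotypes get those exact conditions. The signal must drop in fish deficient in the target and when I omit the primary. Bundles get their own conjugated-secondary stain.

This approach has little validation across proteins, so I will inspect both stains together. Dimmer mutant cytoplasm would justify keeping the cargo variants, although nonlinear tyramide signal cannot tell me the fold loss. The order can wait for that answer.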